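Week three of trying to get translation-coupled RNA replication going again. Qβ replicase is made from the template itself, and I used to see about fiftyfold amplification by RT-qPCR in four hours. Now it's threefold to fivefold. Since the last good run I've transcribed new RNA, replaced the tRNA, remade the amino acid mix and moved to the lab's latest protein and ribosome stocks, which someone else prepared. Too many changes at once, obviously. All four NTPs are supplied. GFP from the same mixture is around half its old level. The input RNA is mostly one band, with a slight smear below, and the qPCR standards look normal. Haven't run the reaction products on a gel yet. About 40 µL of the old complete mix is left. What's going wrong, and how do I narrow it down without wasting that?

The new protein and ribosome stocks are my first suspects. Halved GFP shows that translation is impaired, and that could explain much of the loss, because amplification compounds: halving the exponential growth rate turns fiftyfold into about sevenfold. Qβ replicase also needs EF-Tu, EF-Ts and ribosomal protein S1, so a shortage can hurt twice. Ask how the stocks were prepared, since stringent ribosome washing can strip S1.

Next come RNase contamination and a shift in free magnesium from the new stocks or tRNA. The new RNA is less likely, as a slight smear is common and wouldn't explain the GFP drop. The amino acids are worth a pH and precipitate check, especially for tyrosine.

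Start without the old mix. Incubate RNA in the new mix and compare extracted samples at zero and one hour on a denaturing gel. If it degrades, test stocks individually and replace the culprit, since common RNase inhibitors don't block E. coli RNase I. Run your failed products too. A strong small band suggests parasitic RNA taking over, which calls for clean reagents and gel-purified template.

Then thaw the old mix once, divide it into 5 µL reactions' worth, and refreeze the spares. Use two for the new RNA, alongside the new mix, and two for old RNA if any survives. Sample at zero, one and four hours, using sealed tubes to limit evaporation. If the old mix gives fiftyfold with new RNA, the template is cleared. If only old RNA works, retranscribe from sequence-verified DNA. If neither works, use one aliquot for GFP to check that the old mix survived storage.

Do the rescue experiments in new mix, separately trying extra EF-Tu with EF-Ts, about 0.5 to 1 µM S1, and magnesium 2 and 4 mM either side of your usual level. If none helps, swap in borrowed or commercial ribosomes, factors and tRNA one at a time. Score replication as well as GFP, because their optima can differ.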